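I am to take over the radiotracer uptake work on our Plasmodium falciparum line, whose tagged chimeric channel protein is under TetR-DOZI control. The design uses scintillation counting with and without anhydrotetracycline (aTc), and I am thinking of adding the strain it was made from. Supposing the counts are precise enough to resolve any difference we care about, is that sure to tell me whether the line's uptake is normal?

Yes, at that precision it will. Without the parent I could mistake two equally poor uptake rates for normal ones, since these lines can be impaired even on aTc. Counting tracer leaves that blind spot intact. I need initial uptake rates per infected cell from stage-matched parent and engineered cultures, each with and without aTc, in at least three independent trials. I will compare each arm with the parent first. That exposes a shared deficit but cannot explain it. If both are equally low, I will report the impairment without blaming the protein or calling it dispensable.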